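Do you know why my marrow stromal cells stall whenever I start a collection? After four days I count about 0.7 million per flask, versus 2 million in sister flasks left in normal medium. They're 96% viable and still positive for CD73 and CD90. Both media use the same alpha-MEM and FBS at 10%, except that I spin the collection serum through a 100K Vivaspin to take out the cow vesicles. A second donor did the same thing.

The Vivaspin step is very likely the cause. A 100K membrane holds back much more than vesicles, including lipoproteins, much of the albumin and growth factors bound to larger proteins. Your cells are effectively in low serum, so they stop dividing while staying viable and keeping their markers. A second donor doing the same fits that.

The simplest fix is to grow them in normal medium to 70 to 80% confluence, wash twice with PBS, and collect for just 24 to 48 hours in your filtered-serum or serum-free medium, though even that may weaken their immunomodulatory activity. Normalise yield to the cell count at harvest.

If you need four days of growth, use commercial depleted FBS, or spin medium containing 20% FBS at 100,000 g for 18 hours at 4°C. Take the upper portion, sterile-filter it and dilute to 10%. PEG precipitation also clears vesicles while keeping far more protein than filtration. Add 25 mL of 50% w/v PEG 6000 to 100 mL FBS, leave overnight at 4°C, spin at 1,500 g for 30 minutes, and use the sterile-filtered supernatant at 5%. Residual PEG's effects on vesicles are uncertain, so include a PEG-only control. Any of these can slow growth a little, so test it first.

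For a quick check, run a BCA assay on the Vivaspin filtrate and the original serum, where I'd expect a large difference. Then return some stalled cells to normal medium, and they should resume dividing within a few days. Pre-rinse the Vivaspin with PBS if you keep using it, to remove membrane preservative.

Whichever you choose, process unused medium as a background control, and don't pool the new preps with the old, because starvation can alter vesicle cargo.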